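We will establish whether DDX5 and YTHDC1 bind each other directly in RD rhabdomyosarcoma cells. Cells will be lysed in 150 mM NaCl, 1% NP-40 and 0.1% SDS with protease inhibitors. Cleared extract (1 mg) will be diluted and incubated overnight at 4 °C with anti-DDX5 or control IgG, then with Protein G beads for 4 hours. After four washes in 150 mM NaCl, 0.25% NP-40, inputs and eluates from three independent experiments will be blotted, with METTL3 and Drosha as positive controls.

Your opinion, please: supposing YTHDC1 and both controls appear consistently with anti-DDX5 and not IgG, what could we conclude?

The final band represents YTHDC1 that left the nucleus, stayed soluble and remained attached to the beads through something recognised by anti-DDX5. The question is what that attachment could consist of.

In the cell, both proteins occupy nascent and processing transcripts. Lysis in 150 mM NaCl with NP-40 and 0.1% SDS releases many ribonucleoprotein particles without fully dismantling them. Clearing leaves behind insoluble chromatin and its bound proteins, but soluble RNA travels on with its passengers. No nuclease is added. Endogenous RNases may trim the RNA, yet short, protected stretches can still hold two proteins, and the diluted overnight incubation allows new associations to form.

The antibody then captures DDX5 along with whatever shares its RNA, and the mild washes remove free protein while preserving those links. Only a percent or so of the input YTHDC1 need travel this way to give a clear band, which is entirely plausible for two proteins on the same class of transcripts. Control IgG captures no DDX5-bound RNA, so it would be clean either way. METTL3 and Drosha also associate with RNA, and their recovery shows only that the pull-down works.

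Protein bridges survive the same steps. DDX5 belongs to large processing assemblies, and a shared partner could carry YTHDC1 just as efficiently as direct contact would. Elution finally dissolves all these links, leaving an identical band whichever route was taken.

The supportable conclusion is that YTHDC1 reproducibly co-precipitates with DDX5 from RD extracts, without establishing direct binding. The extract should be split and treated with or without RNase A/T1 or Benzonase, with digestion verified and DDX5 recovery compared. Loss of YTHDC1 would indicate RNA dependence, while persistence would support a protein-mediated association. Demonstrating direct contact would require binding between purified, nucleic-acid-free proteins, ideally supported by cross-link mapping or an interface mutant in RD cells.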